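This entry is for sizing bilayer simulations that extract the bending modulus κ and tilt modulus κθ from correlations between leaflets. A box validated with a coarse-grained model can be too small for all-atom work. Leaflets gradually stop undulating together near a decoupling wavevector qd, and in pure, tensionless DPPC near 320 K, qd is about 25% lower in CHARMM36 than in MARTINI, roughly 0.8 versus 1.1 nm⁻¹. Expect to need nearly twice as many lipids to keep the same number of usable wavevectors.

A periodic box of side L supplies only discrete wavevectors from 2π/L upward, so the required lipid count scales as 1/qd². Longer runs add no wavevectors. Less flexible coarse-grained tails might explain the higher qd, but so might differences in thickness fluctuations or packing between leaflets. Part of the gap could also reflect qd trading off against κθ during fitting.

One way to obtain qd is to calculate the cross-spectrum of the two leaflet surfaces, C(q) = Re⟨h₊(q)h₋(q)*⟩, and fit κ, κθ and qd together over q < 0.9qd. An approximate form for tensionless bilayers is

L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴].

For N total lipids of area a (about 0.63 nm² for DPPC), L = √(Na/2), and the available magnitudes are q = (2π/L)√(i² + j²) for integers i and j.

Before committing to a size, fit a trajectory from the production force field and count the distinct nonzero magnitudes below 0.9qd, about 0.74 nm⁻¹ for CHARMM36 DPPC. Four is only a bare minimum for three parameters, so also refit across time blocks and cutoffs to test stability.

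If a CHARMM36 DPPC box falls short, first try about 1,800 lipids (L ≈ 24 nm) and confirm that the errors fall. At that size, expect roughly 5–10% uncertainty from several hundred nanoseconds. Long-wavelength modes can be much slower than in MARTINI, and longer sampling may help you approach 5%.

The gap is established for pure DPPC in these two force fields. Composition also matters, as 50% cholesterol roughly doubles qd in MARTINI DPPC. For other lipids, force fields or temperatures, refit qd routinely, and run the check before paying for a larger box.

Reusing a box is right when it supplies enough wavevectors and the moduli are stable to the precision you need. This size requirement does not apply to tilt-spectrum analysis, which can work with about 650 lipids. For interleaflet analysis, default to sizing the box from qd in the force field you will actually run.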